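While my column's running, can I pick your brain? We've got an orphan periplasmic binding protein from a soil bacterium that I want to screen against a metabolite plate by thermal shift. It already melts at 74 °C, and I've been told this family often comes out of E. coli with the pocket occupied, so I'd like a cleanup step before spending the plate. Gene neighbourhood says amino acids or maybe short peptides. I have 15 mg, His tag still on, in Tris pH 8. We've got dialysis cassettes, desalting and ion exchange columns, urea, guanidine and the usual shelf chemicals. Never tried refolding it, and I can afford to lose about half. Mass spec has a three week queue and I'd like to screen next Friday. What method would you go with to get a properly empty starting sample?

I'd unfold it on nickel resin, wash the ligand away, and refold it there. This family usually refolds well, and washing removes tight ligands that survive native dialysis. Pilot 1 to 2 mg first, then process about 6 mg, keeping the rest untreated.

Incubate for an hour in 6 M guanidine, 50 mM Tris, 300 mM NaCl, pH 8, since urea may not fully unfold something this stable. Bind at 2 to 3 mg per mL of resin and wash with 30 to 50 column volumes of the same buffer. Step through 4, 2, 1, 0.5 and 0 M guanidine, about five volumes each, then elute with 250 mM imidazole. Spin and desalt into HEPES with 150 mM NaCl. Avoid arginine, glycine and glutathione, as they could be ligands.

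If recovery is poor, elute the washed protein in guanidine and refold by dialysis at about 0.1 mg/mL. If it won't refold at all, dialyse native protein for several days with frequent changes, accepting that some may stay occupied.

Melt treated and untreated samples together. A lower, sharp transition suggests you've emptied it, two suggest partial occupancy, and no change may mean it was already empty. Melt both with 1 mM EDTA too, since stray nickel or zinc might raise the melting temperature even with the pocket empty. If EDTA lowers it, keep EDTA in the screen. For a useful check, boil some untreated protein, spin, and add the supernatant to the refolded sample. A shift back up supports both ligand removal and a working pocket.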